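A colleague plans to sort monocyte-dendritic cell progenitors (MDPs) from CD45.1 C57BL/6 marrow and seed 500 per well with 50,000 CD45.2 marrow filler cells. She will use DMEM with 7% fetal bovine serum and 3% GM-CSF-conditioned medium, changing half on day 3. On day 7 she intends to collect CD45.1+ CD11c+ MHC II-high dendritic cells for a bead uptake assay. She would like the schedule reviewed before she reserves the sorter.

The schedule is sound. In this medium, the right harvest day depends on the progenitor that is sorted. A one-week harvest causes trouble with granulocyte-monocyte progenitors, whose dendritic cells peak after the second week. Those cultures look poor on day 7 and need about three weeks of feeding.

Her starting cells, however, are C57BL/6 MDPs, and their dendritic cells peak within the first week. Keeping the plates for another fortnight would add work and carry her past that peak. She should reserve the sorter and collect on day 7 as planned.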